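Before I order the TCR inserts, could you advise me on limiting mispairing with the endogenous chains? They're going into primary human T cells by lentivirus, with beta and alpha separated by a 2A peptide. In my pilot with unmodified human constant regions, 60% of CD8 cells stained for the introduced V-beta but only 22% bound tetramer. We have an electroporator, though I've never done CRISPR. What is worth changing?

I'd switch to mouse constant regions with the extra disulfide (alpha T48C, beta S57C), which favors correct pairing and helps the TCR compete for CD3. Codon-optimize both chains and keep beta first, followed by a furin site, short spacer and P2A.

Your gap fits mispairing, although endogenous V-beta contributes, so check untransduced cells. Compare old and new constructs in two donors, costaining with tetramer and anti-mouse TCR beta. Add tetramer first to limit antibody interference.

If a large gap persists, knock out TRAC and TRBC by electroporating Cas9 ribonucleoproteins about 48 to 72 hours after activation, with beads removed. Check before ordering that your inserts lack the guide targets. If clinical immunogenicity matters, use minimally murinized constants, or cysteine-modified human ones plus knockout.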